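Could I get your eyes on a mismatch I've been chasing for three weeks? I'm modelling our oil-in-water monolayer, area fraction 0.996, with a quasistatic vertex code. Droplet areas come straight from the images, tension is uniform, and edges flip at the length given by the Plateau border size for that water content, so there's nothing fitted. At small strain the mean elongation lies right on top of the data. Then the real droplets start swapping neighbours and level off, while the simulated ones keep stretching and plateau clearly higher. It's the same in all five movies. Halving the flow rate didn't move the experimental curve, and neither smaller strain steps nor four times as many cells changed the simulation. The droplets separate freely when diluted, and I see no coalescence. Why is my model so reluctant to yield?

My best bet is that your flip length is too short, because it assumes the Plateau borders must touch. In dense monolayers, even slowly sheared and without adhesion, a contact can collapse abruptly with about one border width of flat film left. The mechanism is unclear, so check your movies. The cutoff has no effect until swaps begin and then sets the plateau, which fits your curves. Your checks already make rate, step size, system size and adhesion unlikely.

Measure the edge length at the onset of rapid collapse in 30 to 50 real swaps, between extrapolated vertex centres, and compare it with your cutoff.

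- If it is longer, perhaps double, use the measured value. Water content could contribute too. At 0.996, borders touch at about 0.2 of the mean edge length, but at 0.99 it is about 0.33, and images barely distinguish those fractions. The 2D conversion also ignores menisci along the plates. Check that your touching length counted both borders, giving about 1.15 times their radius of curvature.
- If it matches, suspect straight edges. Real films bow to meet at 120 degrees, so short edges can shrink differently at the same mean elongation. Add two or three points per edge, or run one packing in Surface Evolver.
- If simulated edges reach the cutoff but neighbours don't change, flips are being rejected or undone. Log them, open new edges beyond the cutoff and relax fully after each.

If the swaps are too quick to resolve, fit the cutoff on one movie, starting from twice your current value, and predict the other four. That is still a strong test. Beyond about half the mean edge length, flips become unreliable and you need a deformable particle model.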